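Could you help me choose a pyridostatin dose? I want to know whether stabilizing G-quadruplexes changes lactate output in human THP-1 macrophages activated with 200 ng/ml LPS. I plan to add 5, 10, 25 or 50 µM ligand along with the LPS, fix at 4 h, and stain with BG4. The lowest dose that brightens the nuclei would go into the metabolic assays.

Nuclear brightness comes from BG4 binding to folded G-quadruplexes, and it can depend on the stimulus as well as the dose. In an immortalized mouse macrophage line, simultaneous LPS removes essentially all of the increase that pyridostatin produces alone. If THP-1 cells share this behavior, your titration could push you toward toxic doses in search of a signal.

Run each dose and matched vehicle for 4 h, both with and without LPS, in three independent experiments. Judge ligand activity from the unstimulated series. If that series stays flat, check the compound, dose range and stain.

Judge viability from the series containing LPS. The mouse line tolerates 100 µM alone for 4 h, but anything above 25 µM is toxic alongside 200 ng/ml LPS. Your cells need their own limit.

If brightening survives LPS, report that comparison directly. Otherwise, present both series and claim stabilization only in resting cells, without crediting lactate changes to G-quadruplexes. Take forward the lowest dose that clearly raises BG4 alone and preserves viability with LPS.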